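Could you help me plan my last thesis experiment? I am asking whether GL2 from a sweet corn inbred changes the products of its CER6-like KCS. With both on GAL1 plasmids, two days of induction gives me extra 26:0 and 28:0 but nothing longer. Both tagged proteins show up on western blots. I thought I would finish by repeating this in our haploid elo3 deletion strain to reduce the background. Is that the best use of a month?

I would spend the month on a different expression regime. Maize pairs can stop at yeast's native 28:0 limit under GAL1 yet reach 30:0 with GPD, glucose and a longer culture. Your blots cannot exclude that. The deletion haploid could just add another inconclusive negative, since extension can fail there even under GPD.

First, transfer both genes to high-copy GPD vectors. Put them into two wild-type diploid strains, each with its own empty-vector, KCS-only and GL2-only controls.

Next, grow replicates for 72 hours at 30°C in selective glucose medium. Don't keep your two-day harvest, because we do not know whether time, sugar or promoter makes the difference.

While they grow, check that your instrument detects trace standards at 30:0 and beyond. Then tabulate maximum length apart from total amount. You can claim extension in yeast if only the pair gives a longer product in both strains.

If time runs out, state your promoter, medium, harvest time and host in the thesis, and explain that extension may have been masked under those conditions.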